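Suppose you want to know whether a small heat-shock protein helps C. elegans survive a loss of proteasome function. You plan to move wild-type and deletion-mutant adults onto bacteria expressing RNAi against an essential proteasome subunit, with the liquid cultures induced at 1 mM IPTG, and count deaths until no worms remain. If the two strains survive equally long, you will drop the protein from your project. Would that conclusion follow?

Start from what sets each curve: the strain's normal lifespan, the harm done by the RNAi, and any protection the gene provides. To account for the first, calculate R = mean lifespan on RNAi / mean lifespan on identically induced empty vector. Protection then appears as D = R(wild type) − R(mutant).

But D belongs to a particular dose. On RNAi against the essential gene rrt-1, gcn-2 mutants die about as early as wild type at 1 mM IPTG, yet live roughly 10% less than wild type at 0.25 mM. My own view is that weaker induction spares some target activity, giving protection room to matter. In any case, D near zero at one dose does not imply D near zero at another.

A proteasome clone may or may not behave that way, so you need D at both doses. Induce the liquid cultures at 0.25 and 1 mM before seeding. Run both strains together on RNAi and empty vector, with about 100 worms per group over several plates. Keep the protein in the project meanwhile, and adopt 0.25 mM if it reproducibly gives the larger D.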